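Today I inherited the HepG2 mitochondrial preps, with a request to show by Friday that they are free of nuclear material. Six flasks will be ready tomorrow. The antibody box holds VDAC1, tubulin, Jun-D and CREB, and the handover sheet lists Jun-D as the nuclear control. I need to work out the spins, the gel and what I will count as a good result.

The whole check depends on my nuclear control being absent from mitochondria, and Jun-D does not meet that condition. In HepG2, both it and c-Jun have a mitochondrial pool. I could make an excellent prep, see a band, and spend the week spinning away my yield. CREB has also been reported in mitochondria, so it is no fallback. I need a structural component of chromatin.

1. I will borrow or order an antibody to histone H3 today. Without it, a Jun-D band would leave me with no answer on Friday.
2. Tomorrow I will homogenize gently on ice and bring down the nuclei at about 720 × g for 7 minutes, saving that pellet.
3. I will lift off just the top 70% of the supernatant and spin it at 10,000 × g for 12 minutes. That gives me the mitochondrial pellet, with the cytosolic fraction above it.
4. I will load 18 µg of each fraction. With H3 at around 17 kDa, I must stop the run while the dye front is still on the gel, and I will use 0.2 µm membrane.
5. After probing for H3, VDAC1 and tubulin, I will look at the nuclear lane first. Unless H3 is strong there, a blank elsewhere is meaningless.
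6. I will sign off if the mitochondrial lane has enriched VDAC1, faint tubulin and H3 that is barely visible or undetectable on a long exposure. If H3 is obvious, I will redo the slow spin or use gentler strokes.

Should anyone probe Jun-D afterward and find it in an H3-negative fraction, my verdict stands. My report will also say that I have not tested for endoplasmic reticulum or other organelles that come down at the same speed.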